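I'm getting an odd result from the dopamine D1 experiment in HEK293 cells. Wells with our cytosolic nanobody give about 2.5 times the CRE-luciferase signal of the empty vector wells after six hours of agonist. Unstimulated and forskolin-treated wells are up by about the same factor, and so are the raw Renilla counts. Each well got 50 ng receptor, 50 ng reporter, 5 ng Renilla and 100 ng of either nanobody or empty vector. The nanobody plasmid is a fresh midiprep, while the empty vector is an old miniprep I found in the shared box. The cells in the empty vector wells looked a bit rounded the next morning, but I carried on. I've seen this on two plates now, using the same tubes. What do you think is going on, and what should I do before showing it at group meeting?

My bet is that the old miniprep is depressing your control wells. Renilla, basal and forskolin signals all move together, which points to fewer healthy, transfected cells. Divide firefly by Renilla for each well and the nanobody effect should largely disappear.

There are two likely problems with that tube:

- Endotoxin or other carryover would fit the rounded cells. A fresh, low-endotoxin prep should fix it.
- The DNA may be degraded, mismeasured or mislabeled, changing the transfection. Remeasure it, preferably with a dye assay, and run a diagnostic digest.

Prepare sequence-verified empty vector with the same midiprep kit as the nanobody. Then compare old vector, new vector and nanobody in triplicate on one plate, with vehicle, agonist and forskolin. Use one master mix of receptor, reporter and Renilla DNA, and look at the cells the next morning. If new vector restores the counts, you have your answer. If the gap persists, use an irrelevant nanobody in the same backbone, which also controls for expression burden.

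For group meeting, show raw and normalized values and say that there is no evidence of a D1-specific effect yet. Two plates from the same tubes would reproduce the same artifact. A real effect should change the agonist response relative to forskolin, so include a full dose curve to catch potency shifts.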